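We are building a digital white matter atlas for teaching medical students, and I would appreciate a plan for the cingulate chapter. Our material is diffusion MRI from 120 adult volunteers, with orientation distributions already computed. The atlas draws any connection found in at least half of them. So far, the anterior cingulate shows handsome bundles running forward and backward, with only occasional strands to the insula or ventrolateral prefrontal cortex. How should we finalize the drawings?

The natural first move is to apply your cutoff, but that would erase pathways known from macaque tracing. Large longitudinal bundles overshadow these transverse fibers deep in the frontal lobe, steering tracking off course. Bring your volunteers' orientation distributions into alignment. Within that white matter only, divide every direction's amplitude by its between-volunteer standard deviation at that voxel, which lifts faint, reproducible directions. Retrack with the same parameters, then apply your cutoff. Support is still thin, and absent for multi-tissue deconvolution, so verify the course against tracer anatomy and display both versions.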